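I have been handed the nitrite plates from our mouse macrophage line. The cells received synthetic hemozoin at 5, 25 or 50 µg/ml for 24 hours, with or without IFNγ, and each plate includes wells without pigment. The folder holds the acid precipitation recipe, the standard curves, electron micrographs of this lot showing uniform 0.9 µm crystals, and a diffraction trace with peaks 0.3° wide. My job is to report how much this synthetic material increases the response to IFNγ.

Could the preparation be inflating the answer? That happens when loosely controlled precipitation yields clumped nanocrystals, which stimulate mouse macrophages more per microgram than parasite-sized crystals do. But this lot is uniformly 0.9 µm with sharp peaks, so it is already the right size and I can use the plates as they stand.

For each dose, I will divide nitrite with hemozoin plus IFNγ by nitrite with IFNγ alone, and confirm that hemozoin by itself stays at baseline. The question concerns only our synthetic material, so those ratios answer it.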